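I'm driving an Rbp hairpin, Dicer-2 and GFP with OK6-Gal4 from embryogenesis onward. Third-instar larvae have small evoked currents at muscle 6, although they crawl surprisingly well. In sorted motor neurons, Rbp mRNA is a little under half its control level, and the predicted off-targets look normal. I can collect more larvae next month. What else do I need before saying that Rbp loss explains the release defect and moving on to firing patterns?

Your priority is to find out whether Rbp's partners have fallen too. Chronic Rbp RNAi can remove about half of unc-13 mRNA and nearly as much synaptic Unc-13A as an unc-13 hairpin does. That alone could weaken release while passing every check you have made.

1. Assay Rbp together with unc-13, then cac and Rim, adding stj if there is room.

2. For the firing work, add Shaker, Shab, Hk, qvr and SKIP, which may fall as compensation. Use eag or para to detect a general decline.

3. Measure both GFP and Dicer-2 transcripts, because equal reporter levels do not guarantee equal Dicer-2.

4. Sort controls with the same driver, transgenes and insertion site, ideally with a non-targeting hairpin. Run an unc-13 knockdown through the same panel to benchmark the loss and test reciprocity, since coupling can run one way.

5. For each gene, compute E^(control Ct − knockdown Ct), where E is the amplification factor per cycle. Divide by the geometric mean of that quantity for stable references such as αTub84B and EF1α. Use the variation between independent sorts to choose enough replicates to resolve a 30–50% decrease. Do not impose a rigid knockdown cutoff, because losing about half the mRNA can accompany losing most release.

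6. Accept a partner as preserved only when its confidence interval excludes a meaningful decrease. Follow up decreases by immunostaining, summing partner intensity within each Brp-marked active zone.

7. If a partner is down, report a combined perturbation. Use a non-overlapping hairpin or a mutant to distinguish biological coupling from off-target silencing. Then restore the partner, or use a perturbation that spares it, and record again.

Evidence for this coupling is limited to one neuron class and lacks rescue, so its mechanism and share of the defect are unproven. Changes common to all your hairpins could also reflect genetic background or RNAi itself.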